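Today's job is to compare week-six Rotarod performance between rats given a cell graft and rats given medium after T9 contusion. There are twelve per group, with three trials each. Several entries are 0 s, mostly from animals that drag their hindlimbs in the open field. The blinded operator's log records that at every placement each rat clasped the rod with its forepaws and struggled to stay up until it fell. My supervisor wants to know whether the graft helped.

Zeros on this task make me pause, because injured rats sometimes make no effort to hold on, however well they were trained. When that happens, a zero says little about ability, and counting it adds noise and pulls the groups together. I would then need to treat refusals separately.

Here, though, the log shows grasping and effort at every placement. These zeros came from animals that tried and could not support themselves, which also fits their hindlimb dragging. They are valid measurements of severe impairment. Removing them would make recovery look better than it was.

I will therefore analyze the sheet as it stands. I will average the three trials for each rat, zeros included, giving twelve values per group. After plotting the individual values, I will run our planned two-group comparison, with the rat as the experimental unit, and report the difference with its confidence interval. The methods section will say that all trials were attempted and that immediate falls were scored as 0 s. Nothing needs recoding or retesting.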